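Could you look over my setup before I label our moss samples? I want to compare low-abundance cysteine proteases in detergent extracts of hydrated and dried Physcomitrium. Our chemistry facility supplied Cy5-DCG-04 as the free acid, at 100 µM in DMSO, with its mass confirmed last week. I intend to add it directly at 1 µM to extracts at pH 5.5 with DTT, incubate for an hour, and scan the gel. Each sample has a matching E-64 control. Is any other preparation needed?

No, go ahead as planned. Scarce proteases in extracts can be obscured by nonspecific bands when the probe is the usual ethyl ester, which is why that form benefits from an hour in NaOH beforehand. Your facility has already supplied the acid, so there is no ester to remove, and base would only risk harming the epoxide and dye. Add 0.5 µl of stock per 50 µl reaction, keep the tubes dark, and load equal protein. Then compare hydrated and dried moss using only the bands that disappear with E-64.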